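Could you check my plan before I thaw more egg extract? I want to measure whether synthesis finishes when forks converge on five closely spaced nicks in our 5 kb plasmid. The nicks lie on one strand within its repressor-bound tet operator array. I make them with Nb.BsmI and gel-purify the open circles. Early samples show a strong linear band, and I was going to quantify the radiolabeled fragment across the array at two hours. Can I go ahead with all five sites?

The usual approach is to multiply nicks for efficient collapse and read synthesis across them as repair. Its weakness appears when Cas9 nickase makes those nicks: five tandem targets can suppress completion, probably because the protein stays on the DNA, although that mechanism is unproven. Your nicks come from Nb.BsmI, which you remove by purification, and Tet repressor inhibits ligation without stopping forks. Keep all five sites and proceed.

1. Bind the repressor to the purified circles for an hour, and supply it in the replication extract too. Run the same DNA without repressor, so that its nicks reseal and provide your no-collapse control.

2. Resolve undigested early samples and quantify the linear and circular monomers, L and C. Each collapse generates one of each, so the collapsed fraction is f = 2L/(L + C). Fast repair makes this an underestimate. If another species hides the linear band, use f = 2(1 − C/C₀), where C₀ is the highest circular signal in the control.

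3. At about two hours, recover the DNA with phenol–chloroform. Spin columns would lose the large repair products that you need to count.

4. Digest the DNA and divide the signal spanning the array by that of a control fragment elsewhere on the plasmid. Include slightly shorter versions of the array fragment, because repair often removes whole repeats. Divide this ratio by the corresponding ratio from the reaction without repressor.

5. Compare your replicates with the no-repair expectation of 1 − f/2, adjusted for any difference in replication efficiency. With nearly complete collapse, that is about half the control signal.

You can then interpret the result in the ordinary way. A signal reliably above baseline shows completed synthesis, and one near the control means that most broken daughters were finished, though not necessarily accurately. There is no reason to rebuild your plasmid with fewer nicks.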